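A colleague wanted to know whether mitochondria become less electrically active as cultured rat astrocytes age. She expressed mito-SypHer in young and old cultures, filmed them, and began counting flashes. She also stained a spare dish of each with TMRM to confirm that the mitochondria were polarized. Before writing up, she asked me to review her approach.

Her counts cannot answer the question. Flashes are pH responses to brief depolarizations, and old astrocytes might lose the response while depolarizing normally. The spare dishes would not expose this.

She should film TMRM and SypHer simultaneously in the same cells, find abrupt, reversible drops using TMRM alone, and inspect each for a matching SypHer rise. For both ages, she should report depolarizations per cell per minute and the fraction that flashed. Findings vary among laboratories, so she should first verify that about 90% or more flash in young controls.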